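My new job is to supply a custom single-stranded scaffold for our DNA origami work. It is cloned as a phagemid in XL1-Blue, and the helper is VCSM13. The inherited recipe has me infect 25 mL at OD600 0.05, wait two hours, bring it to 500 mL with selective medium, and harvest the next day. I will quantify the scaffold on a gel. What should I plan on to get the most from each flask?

I should aim to infect the whole 500 mL near OD600 0.6 and add no medium afterward, provided a pilot supports the change.

My reason is how DH12S behaves with M13KO7. Its ssDNA yield climbs with density at infection until about 0.6, and starting at 0.05 gives several-fold less despite a full night of growth. Dilution after infection can take a productive culture down to nothing detectable. Perhaps the helper fails to keep up with dividing cells, or perhaps sparse cells tolerate infection and kanamycin badly, but I would set up the same flask in both cases.

I have a different strain and helper, so I can only suspect the same trouble. The effect is also not consistent across laboratories, which makes two days of checking worthwhile.

First, I'll grow four 20 mL cultures, infecting two at OD600 0.1 and two at 0.6. Taking 0.6 as about 5 × 10⁸ cells per mL, three phage per cell means 3 × 10¹⁰ plaque-forming units for each dense culture and 5 × 10⁹ for each thin one. I won't bother with higher doses, since surplus M13KO7 neither improves DH12S yields nor saves diluted cultures.

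Second, at two hours I'll dilute a sample of each dense culture twentyfold. I'll run a miniature of the inherited recipe alongside. All of them will get the usual antibiotics and shake overnight.

Third, I'll clear the cells, PEG-precipitate the same volume of every supernatant, release the DNA with proteinase K, and compare scaffold bands on one agarose gel.

If the old recipe holds its own, it stays. Otherwise I'll scale up the winner, and if that is the dense, undiluted culture, I'll grow 500 mL to 0.6, add 7.5 × 10¹¹ plaque-forming units, select, and harvest in the morning.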